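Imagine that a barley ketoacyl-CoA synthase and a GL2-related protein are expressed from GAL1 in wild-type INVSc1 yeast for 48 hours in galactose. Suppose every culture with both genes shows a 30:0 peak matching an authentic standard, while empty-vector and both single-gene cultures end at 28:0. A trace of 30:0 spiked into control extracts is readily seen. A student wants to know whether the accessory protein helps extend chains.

1. How do these peaks arise? Yeast's own elongase supplies chains up to 28:0, and the introduced proteins can add to them or lengthen them.

2. When can such an induction mislead? It can mislead when nothing longer appears. Maize ZmKCS6 with GL2 stops at 28:0 under this protocol, yet makes 30:0 with GPD in glucose for 72 hours.

3. Does this student need to switch? No. A longer product is already present and is absent from every control. She should keep GAL1 and conclude that the barley protein helps extend chains.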